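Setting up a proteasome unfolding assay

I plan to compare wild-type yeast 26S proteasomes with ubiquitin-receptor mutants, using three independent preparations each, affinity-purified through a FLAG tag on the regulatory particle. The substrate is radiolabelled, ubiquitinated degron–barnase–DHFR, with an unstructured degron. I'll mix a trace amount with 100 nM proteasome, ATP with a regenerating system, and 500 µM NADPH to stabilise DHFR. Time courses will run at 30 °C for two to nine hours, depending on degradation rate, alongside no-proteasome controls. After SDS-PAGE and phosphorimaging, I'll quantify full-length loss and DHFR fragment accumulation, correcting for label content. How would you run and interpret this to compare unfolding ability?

The measurement rests on a competition at DHFR, which is either unfolded and destroyed or released as a fragment. Because trace substrate meets excess proteasome, slower initial engagement should change how quickly products appear without changing their ratio.

Free 20S particles or other proteases could distort that ratio by making fragment independently, particularly in slow reactions. However, capture through the regulatory particle selects against free 20S, and any formed by dissociation is mostly gate-closed. Clipping the degron would also leave barnase–DHFR, a larger, distinguishable product, so mimicking the real fragment requires removing folded barnase too. If a slow mutant processes substrate at roughly 0.2 per hour, a competing route would need to reach several hundredths per hour to matter much. That is unlikely with washed preparations. Non-ubiquitinated substrate incubated with each preparation for nine hours would check it, which the no-proteasome control cannot.

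Supplies must also last. At roughly 50 to 100 ATP per proteasome per minute, 100 nM enzyme consumes about 3 to 5 mM in nine hours, which around 20 mM creatine phosphate covers. NADPH decays slowly at pH 7.5, but 500 µM is roughly a hundredfold or more above its dissociation constant, so even losing half leaves DHFR essentially saturated.

The assay can therefore run as planned, with dense early sampling and enough later points to approach a plateau. Quantify the full-length substrate including its ubiquitinated smear, so that deubiquitination is not counted as degradation. Divide the label-corrected fragment formed by the full-length protein lost to obtain the released fraction, f. Unfolding ability is then (1 − f)/f, so 20% release gives 4 and 50% gives 1. Confirm that fragment rises in proportion to substrate loss, and compare values across the three preparations, reporting degradation rates separately. A reproducibly higher released fraction indicates that a mutant is poorer at unfolding DHFR before letting it go.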